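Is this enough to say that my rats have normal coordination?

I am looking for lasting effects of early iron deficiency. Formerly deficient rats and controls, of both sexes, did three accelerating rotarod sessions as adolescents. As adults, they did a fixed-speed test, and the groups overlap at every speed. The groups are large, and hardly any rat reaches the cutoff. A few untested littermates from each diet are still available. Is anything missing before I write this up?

You need a measurement that the adolescent sessions are unlikely to have helped. Time on the rod reflects learned skill as well as coordination, and an impaired rat that still learns may catch up. Giving both groups the same sessions does not fix this, since they may profit unequally. Neither do large groups, fast speeds or scores below the cutoff.

1. Write down every rat's motor tests, with ages and trial counts. The accelerating sessions count as training, even months later.
2. Run your untested littermates on the fixed speeds as their first motor test, at the same adult age. In future, reserve enough animals for this from the start.
3. If there are too few, give the experienced rats something new and hard, such as a rod that rapidly reverses direction. Repeat the fixed speeds within a few days, so that you do not mistake decline with age for an uncovered deficit.
4. Plot each trial and each sex before pooling, including the adolescent data. An average can bury a brief deficit.
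5. Compare the outcomes. Impairment only in the untested rats or on the new task suggests compensation through practice. Normal performance there too supports preserved coordination.
6. For a direct test, randomise littermates within each diet to training or none, test them all at one age, and estimate the interaction between diet and experience.

The evidence for masking is thin and comes from mice, so step 6 is how you would establish it in your rats. A reversing rod is also both newer and harder, so failure on it cannot be attributed to novelty alone.

If you must submit now, write: "Among rats with adolescent rotarod experience, adult latencies showed no detectable effect of diet; an impairment offset by practice remains possible."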